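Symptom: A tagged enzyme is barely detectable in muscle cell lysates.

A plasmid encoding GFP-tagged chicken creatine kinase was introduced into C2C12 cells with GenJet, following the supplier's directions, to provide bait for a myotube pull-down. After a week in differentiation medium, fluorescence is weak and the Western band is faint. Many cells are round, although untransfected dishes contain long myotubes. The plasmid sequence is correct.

Likely cause: Transfecting trypsinized cells in suspension, as directed, compromises differentiation. Plating more cells will not rescue it.

Remedy: Leave the myoblasts attached and treat them when about 95% confluent. For a 35 mm dish, exchange the medium for 200 µL serum-free DMEM. Add complexes formed for 15 minutes from 2 µg plasmid, 8 µL GenJet and another 200 µL serum-free DMEM. Incubate for 20 minutes at 37°C, add 2 mL growth medium, wait 3.5 hours, and start differentiation.

Check: This enzyme is untested, so look for elongated myotubes and repeat the blot.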